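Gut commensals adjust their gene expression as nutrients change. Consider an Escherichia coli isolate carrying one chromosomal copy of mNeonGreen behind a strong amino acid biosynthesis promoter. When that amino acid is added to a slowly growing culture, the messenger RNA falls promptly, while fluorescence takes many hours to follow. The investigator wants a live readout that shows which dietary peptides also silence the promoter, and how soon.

Shorten the reporter's lifetime with an ssrA degradation tag, trying the nominally slow ASV first. On mNeonGreen, which responds unusually strongly to tagging, ASV can already bring the half-life to roughly an hour. The intermediate AAV owes its reputation to plasmids, and with the meager output of one gene copy it can extinguish fluorescence entirely. Evidence is mixed and turnover differs among species, so test the isolate itself. Compare its brightness with untagged and nonfluorescent controls, then halt translation and time how long the background-corrected ratio of tagged to untagged signal per cell takes to halve.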